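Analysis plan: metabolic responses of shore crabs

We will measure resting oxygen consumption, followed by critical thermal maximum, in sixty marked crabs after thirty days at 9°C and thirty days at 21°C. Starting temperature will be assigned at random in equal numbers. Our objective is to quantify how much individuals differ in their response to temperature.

Pooling both sequences would be conventional, but cannot cancel a shift at just one temperature. Warm-first killifish have lower metabolism and roughly 1°C greater heat tolerance specifically in the cold, and crabs conceivably do too.

We will therefore fit temperature × order and verify conclusions within orders. Beforehand, 15 crabs completing the warm-first sequence, heat trial included, will be cold-tested beside 15 matched crabs kept cold. Unless confidence intervals exclude important gaps, we will try testing every crab cold first, after eight weeks at 9°C.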